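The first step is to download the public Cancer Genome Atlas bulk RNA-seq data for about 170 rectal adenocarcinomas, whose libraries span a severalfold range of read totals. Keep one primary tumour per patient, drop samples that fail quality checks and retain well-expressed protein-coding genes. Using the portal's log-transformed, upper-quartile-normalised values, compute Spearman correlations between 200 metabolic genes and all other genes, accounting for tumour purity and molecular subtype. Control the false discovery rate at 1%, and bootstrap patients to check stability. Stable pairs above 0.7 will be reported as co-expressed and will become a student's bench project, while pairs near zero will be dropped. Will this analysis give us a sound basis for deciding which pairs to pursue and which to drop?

With about 170 patients, sampling noise is a small worry. The standard error of a correlation near zero is roughly 0.08, so 0.7 is far beyond chance even across a few million pairs. Shared variation in stromal content or tumour subtype could produce strong correlations, but we already account for both. Keeping well-expressed genes also removes most of the trouble from zeros in shallow libraries.

The severalfold range of read totals is harder to dismiss. Upper-quartile normalisation divides every gene in a sample by one factor, which works only if all genes respond to library size in the same proportion. These tumours were processed on different plates at different times, and depth can travel with differences in library preparation and sequencing that affect genes unequally. Genes that rise less than the scaling factor are then overcorrected, while those that rise more are undercorrected. Taking logs or ranks preserves that ordering of samples.

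Suppose such a technical factor explains 70% of the variance in two unrelated genes and moves them in the same direction. They will correlate at about 0.7. Now suppose two genes have a biological correlation of 0.8, but the factor explains 45% of their variance and moves them in opposite directions. Biology contributes 0.8 times 0.55, or 0.44, the artefact subtracts 0.45, and we see almost nothing. Both our selections and our rejections could therefore be wrong. Bootstrapping would reproduce the bias in each resample, and false discovery control would pass the spurious pair because its association really is in the data. We cannot yet say how many pairs are affected, but the risk is substantial.

As written, the analysis is not a sound basis for either decision. We should add log library size and processing batch to the adjustment, then confirm that each result holds within the larger batches of similar depth. Only after that should a pair be dropped or handed to the student.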